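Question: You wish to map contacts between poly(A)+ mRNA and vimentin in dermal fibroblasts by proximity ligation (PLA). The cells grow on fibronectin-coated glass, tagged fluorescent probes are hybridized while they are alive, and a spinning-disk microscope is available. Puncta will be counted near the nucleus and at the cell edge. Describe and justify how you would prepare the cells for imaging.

Model answer: The usual concern, keeping RNA available for hybridization in a fixed cell, does not arise, because the probes bind beforehand.

What matters is that one treatment must serve two partners in a joint measurement. Choosing it by the customs for one partner can sacrifice detection of the pair, even when each remains visible alone.

The custom for RNA is paraformaldehyde (PFA). With vimentin, 1% PFA can undercount contacts in either saline or cytoskeletal buffer, perhaps through epitope masking, although the cause is unproven. The cell edge, where filaments are sparse, might then be wrongly described as having no contacts.

I would therefore fix for vimentin. After 15 minutes' recovery in growth medium, I would apply methanol for 10 minutes and acetone for 2, both at the conventional −20 °C, and wash three times in PBS. On the limited evidence available, this raises PLA signal without detectably reducing probe signal.

Immunofluorescence can look identical either way, so I would confirm the choice by PLA itself. That means about 30 cells per fixative in a repeated comparison, with untagged probes and depolymerized filaments as negative controls, scoring puncta per probe volume and checking that the volume holds up.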